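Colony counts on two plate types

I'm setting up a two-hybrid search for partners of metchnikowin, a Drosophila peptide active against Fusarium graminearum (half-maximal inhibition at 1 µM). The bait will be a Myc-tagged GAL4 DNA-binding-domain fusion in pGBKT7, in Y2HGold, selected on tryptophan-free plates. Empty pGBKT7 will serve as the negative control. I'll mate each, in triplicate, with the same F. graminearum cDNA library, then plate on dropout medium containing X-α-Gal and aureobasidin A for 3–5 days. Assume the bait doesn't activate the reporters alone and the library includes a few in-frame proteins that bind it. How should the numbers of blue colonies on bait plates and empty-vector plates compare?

A blue colony on these plates needs two reporters switched on: AUR1-C for aureobasidin A resistance and MEL1 for the α-galactosidase that cleaves X-α-Gal. With the bait present, this happens when a library protein binds metchnikowin and brings the GAL4 activation domain to the promoters. Empty pGBKT7 supplies the same DNA-binding domain and Myc tag without the peptide, so it cannot recruit those partners.

Both matings can also give a little background, from prey that bind the GAL4 domain or the reporter promoters, and from occasional yeast mutants. Since the library is the same and the bait does not activate the reporters alone, that background should be similar on both sets of plates.

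The one thing that might reverse the comparison is that metchnikowin is antifungal and yeast is a fungus. To erase the difference, it would have to impair growth or mating substantially. However, the 1 µM figure describes free peptide applied to Fusarium from outside. Here the 26 residues are attached to a much larger domain and directed to the nucleus of a different species, so serious toxicity is unlikely. Ordinary growth of the bait strain on tryptophan-free plates and your routine diploid counts would reveal it anyway.

The size of the difference depends on how common the binding clones are and how many diploids you screen. As a rough illustration, binders totalling one in 100,000 clones would add up to about 20 colonies in two million diploids. Express counts per diploid screened so that differences in mating efficiency drop out.

The bait plates should therefore carry more blue colonies than the empty-vector plates across the three replicates. Expect few or none with empty vector, and that same background plus the true interactors with the bait, with the extra colonies repeatedly yielding the same few genes.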